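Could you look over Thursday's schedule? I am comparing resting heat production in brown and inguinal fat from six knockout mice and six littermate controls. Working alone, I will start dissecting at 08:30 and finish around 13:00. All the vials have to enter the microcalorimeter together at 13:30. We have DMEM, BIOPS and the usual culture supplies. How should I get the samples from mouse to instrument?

Keep the explants in nutrient medium at 37 °C all morning. Your longest wait is five hours, within the six for which these depots retain roughly fresh basal output. An ice bucket seems safer, but chilled brown fat can lose about half its resting heat, even with BIOPS and subsequent rewarming.

Before 08:30, warm high-glucose DMEM supplemented with stabilized glutamine, HEPES and 1% bovine serum albumin. Alternate genotypes, submerging pieces as you cut them. Aim for 4–22 mg of brown fat and 40–175 mg from a consistent inguinal region.

At loading, weigh each piece. For a 200 µL fill, add 200 µL of assay DMEM less 1 µL per milligram of tissue. Seal, allow about 45 minutes to settle, and compare blank-subtracted heat per gram over one window before the cumulative curves flatten.

Support for warm holding is still limited, so harvest extra control mice just before loading. For each depot, calculate the ratio of early controls to these fresh controls, with a confidence interval. An isoproterenol response cannot substitute, since it persists even when resting output has fallen.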